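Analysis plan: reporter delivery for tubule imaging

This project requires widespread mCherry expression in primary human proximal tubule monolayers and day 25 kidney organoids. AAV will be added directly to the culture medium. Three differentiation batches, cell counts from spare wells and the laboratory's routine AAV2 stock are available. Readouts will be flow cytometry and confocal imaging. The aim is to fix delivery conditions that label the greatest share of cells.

Capsid will be decided first, with AAV6 as the lead candidate, because routine AAV2 can leave roughly nine in ten renal monolayer cells unlabelled where AAV6 labels nearly all. Optimising AAV2 alone could misattribute that shortfall to penetration or slow expression.

Both capsids will carry one cassette at 100,000 vector genomes per cell. The primary endpoint will be the percentage of live singlets positive at 72 hours, gated on untransduced controls and compared within batches. Because monolayer coverage may overstate organoid coverage, cores will be scored separately. Dose adjustments will follow capsid selection.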